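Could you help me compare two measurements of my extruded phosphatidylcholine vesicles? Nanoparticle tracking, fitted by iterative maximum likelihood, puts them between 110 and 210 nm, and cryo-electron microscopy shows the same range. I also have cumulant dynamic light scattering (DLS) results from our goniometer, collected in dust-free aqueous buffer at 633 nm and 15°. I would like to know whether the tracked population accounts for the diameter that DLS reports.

Go ahead with the usual conversion to intensity weighting. It becomes misleading when the scattering weight turns over within or near the size distribution. With red light at 90°, the weight peaks around 225 nm and vanishes around 350 nm, which can make broad samples appear uniform.

You measured at 15°, where the first zero lies near 1,800 nm. Your weight rises steadily, almost as d⁴, across the whole sample, so the upper tail is not cut off. Microscopy also gives no sign of a population that tracking missed.

1. Calculate q = (4πn/λ)sin(θ/2) from the buffer's refractive index, the wavelength and the angle. Yours is about 0.00345 nm⁻¹.
2. Multiply each bin count by dᵢ⁴[sin(qdᵢ/2)/(qdᵢ/2)]², where dᵢ is its diameter, and normalise to obtain fractions wᵢ.
3. Compare the harmonic mean, 1/Σ(wᵢ/dᵢ), with the cumulant diameter.

This advice follows from scattering theory, and practical agreement at your angle still needs confirming. Keep the unconverted results alongside, and compare both with DLS over several preparations.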